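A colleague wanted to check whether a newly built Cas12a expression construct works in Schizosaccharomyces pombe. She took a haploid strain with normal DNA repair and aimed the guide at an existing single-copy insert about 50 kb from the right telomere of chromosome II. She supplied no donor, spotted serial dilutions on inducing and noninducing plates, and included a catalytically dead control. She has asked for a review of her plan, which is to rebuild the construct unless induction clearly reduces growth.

The dead control is sensible, but these plates cannot justify rebuilding. Her rule assumes that a break without a donor kills. At a dispensable chromosome end, almost all cells can survive by shedding the tip and degrading inward to a repeat, which acquires a new end by recombination. That repeat can be about 20 kb away, so a unique insert offers no assurance. The target disappears too, so longer induction will not help.

She should check for essential genes distal to the insert. If there are none, she should search inward, as far as the first essential gene, for repeats shared with other ends. She should then measure cutting in the first hours by qPCR across the target, normalized to an uncut locus. Efficient cutting with normal growth would mean that the construct works and the readout does not. Rescue has been mapped in little detail, so she should also test several survivors by PCR at intervals extending tens of kilobases inward.

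For a routine spot test, she should target an internal locus such as lys1, between essential genes and without nearby flanking direct repeats.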